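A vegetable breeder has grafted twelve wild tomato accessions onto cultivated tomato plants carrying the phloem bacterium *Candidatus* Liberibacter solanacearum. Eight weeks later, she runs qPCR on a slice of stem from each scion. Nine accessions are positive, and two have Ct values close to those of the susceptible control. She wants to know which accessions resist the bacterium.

Stem qPCR counts DNA delivered by the rootstock, including that of dead cells, together with DNA made in the scion. Only the second contribution shows susceptibility, and one Ct cannot separate them. Because phloem reaches the tip, even a strong apical signal could be imported.

It follows that all nine accessions remain unresolved. Test their leaves, graft shoots onto healthy tomato, then cut back and test the new leaves. Keep accessions that stay negative while susceptible controls turn positive. This reasoning comes from citrus, so let those controls establish the timing for tomato.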